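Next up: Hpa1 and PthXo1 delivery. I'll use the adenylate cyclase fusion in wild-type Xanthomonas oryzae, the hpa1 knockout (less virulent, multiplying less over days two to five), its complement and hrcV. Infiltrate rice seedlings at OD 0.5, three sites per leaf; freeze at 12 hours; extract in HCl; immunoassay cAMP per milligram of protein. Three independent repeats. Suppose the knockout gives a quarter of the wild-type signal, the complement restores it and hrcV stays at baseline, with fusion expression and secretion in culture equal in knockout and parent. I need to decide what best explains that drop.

Your denominator is almost entirely leaf protein, so it corrects for the amount of tissue extracted but not for the number of bacteria in it. Since the knockout multiplies less, it is fair to ask whether you are simply comparing fewer cells with more. Complementation wouldn't settle that, because it would restore both growth and delivery.

To explain the result, though, the knockout would need to be roughly four times less numerous within 12 hours of an equal, heavy inoculum. That means falling two full doublings behind, or suffering substantial early death. Xanthomonas oryzae takes a few hours to double even in favourable conditions, and freshly infiltrated cells spend part of this period adapting. A deficit that develops over days two to five is unlikely to be large so early. Even a 1.5-fold difference in numbers would leave a nearly threefold drop per cell. Plating matched leaves at 12 hours would confirm this cheaply.

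The other difference that might not cancel is the supply of active reporter. Equal expression and secretion in culture argue against a problem with the fusion or the export apparatus. Conditions in the leaf differ, but you would need a large, plant-specific expression defect, and nothing here suggests one from losing a secreted harpin. Meanwhile, the hrcV baseline shows that reporter remaining in bacteria, or leaking from them, contributes little, and the complement ties the effect to hpa1.

The best explanation is that Hpa1 is needed for efficient translocation of PthXo1 into rice cells, at a step after secretion. The remaining signal above hrcV means that some delivery continues without it. Report this as a roughly 75% fall in the translocation signal, since cAMP need not be strictly proportional to delivered protein, and leave open whether Hpa1 forms part of the translocon or assists it indirectly.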